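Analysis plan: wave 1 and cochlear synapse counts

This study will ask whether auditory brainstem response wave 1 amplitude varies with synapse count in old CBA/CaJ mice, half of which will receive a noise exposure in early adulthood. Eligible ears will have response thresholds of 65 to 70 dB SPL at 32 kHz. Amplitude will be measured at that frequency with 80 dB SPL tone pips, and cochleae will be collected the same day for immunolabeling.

Stimulus level affects how well wave 1 predicts synapse counts. When young, aged and noise-exposed-then-aged mice of this strain are pooled, 60 dB SPL outperforms 80. Every ear eligible here, however, will have a threshold above 60 dB, so that level would leave no dependable wave to measure. An 80 dB pip exceeds threshold in all of them.

We will therefore average 512 artifact-free responses per ear and regress synapses per inner hair cell on amplitude, accounting for paired ears. The predictor will remain wave 1 at 80 dB SPL.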